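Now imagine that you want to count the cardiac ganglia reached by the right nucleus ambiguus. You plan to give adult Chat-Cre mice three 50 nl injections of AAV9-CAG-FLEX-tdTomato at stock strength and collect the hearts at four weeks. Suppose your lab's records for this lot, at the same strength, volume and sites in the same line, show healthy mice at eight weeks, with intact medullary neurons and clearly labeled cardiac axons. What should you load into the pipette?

Most people would reuse the dose that worked before, and that habit is flawed when "worked" means only that the mice recovered from surgery. We know from bench experience that AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks later. With an untried lot, you would therefore begin with a tenfold dilution and follow a few animals all the way to collection.

But look at what your records cover. Eight weeks takes you past both that window and your own endpoint, with the animals well and their neurons intact. The lot, concentration, volume, sites and mouse line all match. Whatever causes the toxicity, you already have the information that a pilot would give you, for exactly the injection you intend to make. You have no reason to repeat that work or to change the dose.

So load the undiluted stock. Make your three injections, give the animals your usual care, and at four weeks stain the hearts and count the ganglia that contain labeled axons.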